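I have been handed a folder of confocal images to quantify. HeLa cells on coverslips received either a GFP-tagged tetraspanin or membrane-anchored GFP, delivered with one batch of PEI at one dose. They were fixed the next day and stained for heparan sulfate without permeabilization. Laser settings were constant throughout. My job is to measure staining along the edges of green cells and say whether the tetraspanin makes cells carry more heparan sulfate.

Cells exposed to PEI can lose surface heparan sulfate, because the polymer binds proteoglycans and promotes their internalization. A microscope records that loss just as a cytometer would. If the tetraspanin slows it, I will see brighter edges than in the GFP control without any change in resting levels. The shared dose does not help, since the two constructs could respond differently to it.

So these images cannot settle the question. I need new coverslips with the tetraspanin, membrane GFP and empty vector, each delivered by Lipofectamine and by PEI, plus coverslips left untreated. I will fix and stain them together.

My first comparison will be background-subtracted edge intensity in empty-vector versus untreated cells. If the lipid also dims it, I will try electroporation. I also need comparable tetraspanin at the surface under both deliveries.

Edges brighter than control and untreated cells under both would support a real gain. A recovery toward untreated brightness with PEI alone would suggest protection. Evidence for such protection is thin, so I will let these coverslips decide.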